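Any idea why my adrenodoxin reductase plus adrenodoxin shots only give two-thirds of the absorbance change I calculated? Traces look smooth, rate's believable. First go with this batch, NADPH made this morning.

My best bet with a new batch is that you have less functional protein than you calculated, usually because some has lost its cofactor. That would shrink the amplitude while leaving a believable rate. Scan both stocks and recalculate using about 11 per mM per cm at 450 nm for the reductase and 9.8 at 414 nm for adrenodoxin. Good bovine adrenodoxin has a 414 to 276 nm ratio of around 0.8 to 0.9, and a much lower value suggests apoprotein or contamination. If so, correct the concentration or repurify by anion exchange.

Next, check the calculation. You need the oxidised minus reduced extinction coefficient, since reduced adrenodoxin keeps roughly half its visible absorbance. Also check the twofold mixing dilution, the cell pathlength and your NADPH concentration, using 6.22 per mM per cm at 340 nm. Even fresh solutions come out low when made by weight.

You could also be losing a fast phase in the dead time, because flavin reduction by NADPH is much quicker than turnover of excess adrenodoxin. The quickest diagnostic is to shoot the proteins against buffer and compare that absolute absorbance with the start and end of your reaction trace. If the trace starts low but ends where predicted, you've missed the beginning, and cooling to about 5 °C should recover some of it.

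If it starts correctly but ends too high, reduction is incomplete. Oxygen reoxidises adrenodoxin, and a small NADPH excess may leave you at equilibrium short of full reduction. Repeat anaerobically with about tenfold excess NADPH, adding glucose, glucose oxidase and catalase if needed, and record for longer to catch any slow phase.

If it's still short, reduce the same mixture in a cuvette with NADPH, then add a little dithionite. Further bleaching reveals material that NADPH isn't reducing, while no further change points back to the concentrations or coefficients.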